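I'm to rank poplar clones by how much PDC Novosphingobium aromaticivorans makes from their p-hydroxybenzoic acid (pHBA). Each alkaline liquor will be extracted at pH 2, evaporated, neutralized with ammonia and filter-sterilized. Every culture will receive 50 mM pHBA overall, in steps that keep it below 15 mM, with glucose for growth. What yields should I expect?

Substrate toxicity is the obvious fear, but the small steps take care of that. What I haven't fixed is the amount of base, which will be whatever each extract demands. Unwanted acids demand it just as the substrate does, and their counterions build up however slowly I feed.

These oils can take around four ammonium ions per pHBA, probably because other acids enter the solvent at pH 2. That means about 200 mM, twice the level at which this organism begins to falter. I should expect poor yields despite any additional aromatics, and I might end up ranking clones by their impurities.

So I'll extract with ethyl acetate at pH 5.5, where stronger acids should stay behind, and check pHBA recovery for each clone. Then I'll back-extract with plain water until little more pHBA emerges, concentrate, and neutralize with ammonium hydroxide. Before comparing anything, I'll measure ammonium per pHBA in every feed and repurify any that is well above 1.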